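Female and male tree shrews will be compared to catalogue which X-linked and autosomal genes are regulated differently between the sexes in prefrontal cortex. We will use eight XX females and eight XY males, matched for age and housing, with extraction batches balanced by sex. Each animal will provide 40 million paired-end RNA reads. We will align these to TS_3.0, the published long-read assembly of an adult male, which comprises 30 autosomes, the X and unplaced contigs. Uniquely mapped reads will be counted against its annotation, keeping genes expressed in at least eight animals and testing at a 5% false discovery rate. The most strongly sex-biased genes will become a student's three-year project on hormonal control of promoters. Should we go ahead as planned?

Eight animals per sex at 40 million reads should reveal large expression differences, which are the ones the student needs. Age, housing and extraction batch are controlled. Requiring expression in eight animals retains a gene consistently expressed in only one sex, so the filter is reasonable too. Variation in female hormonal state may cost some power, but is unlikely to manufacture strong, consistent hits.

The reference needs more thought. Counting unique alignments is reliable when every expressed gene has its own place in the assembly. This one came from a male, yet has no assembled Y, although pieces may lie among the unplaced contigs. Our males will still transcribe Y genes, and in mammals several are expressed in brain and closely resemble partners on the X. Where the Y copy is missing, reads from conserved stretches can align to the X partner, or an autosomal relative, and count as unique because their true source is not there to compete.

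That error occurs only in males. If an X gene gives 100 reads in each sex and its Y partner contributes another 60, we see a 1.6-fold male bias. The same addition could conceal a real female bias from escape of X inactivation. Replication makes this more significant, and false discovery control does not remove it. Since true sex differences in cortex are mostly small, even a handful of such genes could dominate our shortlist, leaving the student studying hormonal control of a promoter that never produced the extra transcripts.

But is the Y really missing? That male's Y was sequenced with everything else, and its repeats and resemblance to the X could have led pieces to be joined to other chromosomes. A Y gene there would carry an X or autosomal label, map uniquely, pass our filter through the eight males and top the list. Adding missing transcripts would not help, since this gene would already be present.

Reasoning makes that possible, but only experimental evidence, so far limited, shows that it happens: TS_3.0 carries megabases of apparently Y-derived sequence within its X and an autosome. RNA cannot distinguish a gene silenced in females from one they lack, whereas DNA can.

We should keep the animals and sequencing, but establish linkage before choosing genes. We should plot normalised female-to-male DNA depth along every chromosome and contig, setting aside regions below about 30% as candidate Y. Because that cutoff misses some Y and reads can cross-map, finalists need copy-specific PCR on genomic DNA and cDNA from both sexes. I am confident this is worth the delay.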